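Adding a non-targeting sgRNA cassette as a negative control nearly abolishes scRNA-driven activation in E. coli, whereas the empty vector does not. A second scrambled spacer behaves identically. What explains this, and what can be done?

The likeliest explanation is competition for dCas9. A non-targeting sgRNA still loads into dCas9, and a plain scaffold seems to capture it more effectively than the MS2-bearing scRNA, so even a little can displace the activator. The empty vector makes no guide, and two spacers behaving alike argues strongly against an off-target effect.

I would try these fixes in order:

1. Put the control and all repressing guides on the same MS2 scaffold as the scRNA, such as b2, so they compete evenly. Position then sets function: a guide bound downstream of the promoter still represses despite recruiting SoxS. Supply enough MCP-SoxS for all the guides, watching for higher background. The imbalance varies between setups, so compare non-targeting guides on both scaffolds and confirm repression at your own target.

2. Reduce the competing guide's expression, since even matched guides can saturate dCas9. Move it from a strong promoter such as J23119 to a weaker one such as J23110 or J23105, or onto a lower copy plasmid. Make the same change to your targeting guides so the control stays matched, and check that they still repress.

3. Increase the scRNA's share with a stronger promoter or a second copy. Avoid a large excess, because unloaded scRNA can soak up the activator protein.

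4. Raise dCas9 modestly, around two- to fourfold, though the rescue may be partial. Watch growth and cell shape, since too much is toxic.

The quickest test is to measure activation with empty vector and with the non-targeting cassette at two or three dCas9 levels. If extra dCas9 narrows the gap, competition is confirmed. A version of the cassette lacking the dCas9-binding scaffold should also leave activation intact.

If none of this helps, look at the construct itself. Repeated promoters and scaffolds can recombine and delete the scRNA, so sequence whole plasmids recovered from the assay cultures. Adjacent cassettes can also interfere through readthrough, which a strong terminator between them should fix.

For the real experiment, keep the non-targeting guide as your baseline, because comparison with empty vector would make competition look like specific repression. Give every strain the same number of guide cassettes, with matching promoters and scaffolds, and fill unused positions with non-targeting guides. If you cannot get enough activation with a shared pool, move repression to an orthogonal protein such as dCas12a.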